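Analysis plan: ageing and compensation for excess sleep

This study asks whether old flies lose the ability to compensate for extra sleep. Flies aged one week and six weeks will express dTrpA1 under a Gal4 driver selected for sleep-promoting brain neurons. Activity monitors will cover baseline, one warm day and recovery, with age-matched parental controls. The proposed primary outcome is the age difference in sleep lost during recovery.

We will first repeat activation at each age with and without tsh-Gal80, confirming by GFP that cord expression disappears and brain targets remain. Ventral nerve cord neurons can cause the later loss independently of brain-induced sleep, so an age difference might otherwise reflect the cord.

For induction and recovery separately, we will subtract matched controls' baseline changes from experimental changes and test whether Gal80 alters the result. A loss that vanishes despite comparable induction will not count as compensation. One that survives remains possibly homeostatic. Evidence for such separation is limited, so neither outcome is assumed.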